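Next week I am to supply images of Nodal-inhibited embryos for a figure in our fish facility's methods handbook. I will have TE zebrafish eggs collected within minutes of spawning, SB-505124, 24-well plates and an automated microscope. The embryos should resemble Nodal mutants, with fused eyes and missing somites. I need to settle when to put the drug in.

Most people would dose at the 4-cell stage, and here that is right. I would wait for blastula with medaka, where limited evidence shows that earlier treatment can make embryos disintegrate, or with a similar fish lacking a protocol. These are TE zebrafish, in which SB-505124 from four cells reproduces the mutant phenotype I want. I'll sort the eggs promptly, add our standard zebrafish dose at four cells, and image them through late segmentation beside siblings in matched solvent.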